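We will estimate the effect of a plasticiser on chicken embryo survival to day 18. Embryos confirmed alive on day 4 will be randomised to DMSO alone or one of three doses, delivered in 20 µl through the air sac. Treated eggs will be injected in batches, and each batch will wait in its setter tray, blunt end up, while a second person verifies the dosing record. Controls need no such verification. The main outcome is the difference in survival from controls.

**Design issue.** The record check keeps treated eggs upright longer than controls. Laboratory experience shows that minutes in this position after air sac DMSO increase deaths among early chick embryos. Handling losses would therefore be counted as plasticiser toxicity, and no statistical adjustment could separate the two when only treated eggs wait.

**Amended procedure.** Records will be verified before injection, while eggs lie flat. With molten paraffin at hand, the operator will dose one egg onto its inner shell membrane, close the hole and place it horizontally before handling another. Groups will be interleaved. All eggs will be incubated on their sides and turned throughout. Support for this procedure comes from its successful use, and the size of its benefit has not been measured.

**Analysis.** An assessor unaware of allocation will candle the eggs. We will report each dose's survival difference from vehicle with a 95% confidence interval. Control survival should be near 90%, and a large shortfall will prompt a review of technique and incubation. Any delay in laying an egg down will be logged, and all randomised eggs will stay in the primary analysis.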